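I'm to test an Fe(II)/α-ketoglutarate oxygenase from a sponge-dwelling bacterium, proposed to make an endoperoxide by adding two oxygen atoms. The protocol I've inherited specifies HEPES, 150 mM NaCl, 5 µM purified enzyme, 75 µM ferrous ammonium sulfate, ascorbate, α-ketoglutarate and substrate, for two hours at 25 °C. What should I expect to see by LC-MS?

A weak bond will be sitting beside a reactive additive throughout the incubation. Conditions chosen for one reaction often drive another, depleting the intended molecule and accumulating its relatives. Radiochemists can get mirror-image amino acid tracers this way, probably because base accompanying their fluoride attacks a stereocentre during heating.

I have fifteen irons per enzyme, kept reduced by ascorbate, and the unbound ones could cleave a peroxide. So I might see the predicted gain of 31.990 Da and be celebrating a rearranged isomer. Iron is only the probable culprit even in the thin fungal evidence, so for this bacterium it's just a suspicion.

To settle it, I'll purify without chelators and make my first reaction one with no added iron, trusting the copurified metal. The inherited recipe becomes the comparison, and neither gets an acid quench. If iron is interfering, the two should give peaks of equal mass at different retention times, and I'll pursue the unsupplemented one. If their products are the same, the supplement can stay.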